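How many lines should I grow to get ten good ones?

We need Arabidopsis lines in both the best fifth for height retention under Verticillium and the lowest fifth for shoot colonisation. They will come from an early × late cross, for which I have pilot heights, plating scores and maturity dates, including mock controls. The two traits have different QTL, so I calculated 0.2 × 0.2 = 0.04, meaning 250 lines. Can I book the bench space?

You may need about twice that. Multiplying the fractions assumes independence, and different QTL don't guarantee it when both traits track development time. Late lines can be more stunted yet less colonised, which puts your two goals in mild conflict.

Use your pilot to correlate mock days to maturity with relative height, then with colonisation. Multiply those coefficients to predict the correlation arising through timing. If each is between −0.5 and −0.6, you get around +0.3, meaning that your best-looking lines tend to carry more fungus.

Now simulate standard normal pairs with that correlation, and count those with height above +0.84 and colonisation below −0.84. About 2% qualify. You would need roughly 500 lines to average ten successes, and more to be reasonably sure of them.

That direction isn't established for every cross, and stunting ranks can change with season. Compare the product with your pilot's directly measured correlation, and use the measured value if they clearly disagree. Bootstrap the lines, budget toward the unfavourable end, and score both traits in every candidate.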